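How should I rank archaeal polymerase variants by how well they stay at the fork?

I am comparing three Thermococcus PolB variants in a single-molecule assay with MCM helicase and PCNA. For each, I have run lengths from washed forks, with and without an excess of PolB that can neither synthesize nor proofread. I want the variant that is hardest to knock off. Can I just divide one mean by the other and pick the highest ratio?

That ratio can reward the wrong property. Inactive PolB might attach to MCM and make the fork less likely to stop, so a high score could reflect stabilization as well as resistance to eviction. It could even exceed one.

Roughly, L = v/(k₀(c) + k_ex·c), for run length L, speed v and competitor concentration c. You want the displacement constant k_ex, but your ratio also contains the spontaneous stopping rate k₀ and any change the competitor causes in it.

Repeat each measurement with the active form of your competitor at the identical concentration, scoring only stretches without pauses. Where inactive enzyme gives shorter stretches than active enzyme, you have evidence for exchange. Where both give the same increase over washed forks, suspect a structural effect. A drop below the washed value points to real eviction, since taking an abandoned primer cannot shorten a finished run.

I do not know whether your MCM is stabilized this way. Check whether it unwinds farther with only inactive PolB added, and try several concentrations before ranking anything.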